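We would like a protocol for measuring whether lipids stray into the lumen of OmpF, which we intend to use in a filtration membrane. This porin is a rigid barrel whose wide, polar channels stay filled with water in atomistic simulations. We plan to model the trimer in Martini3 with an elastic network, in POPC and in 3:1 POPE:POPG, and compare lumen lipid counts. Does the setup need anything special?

Ordinary solvation suits this protein. Extra work is called for when a pore dries atomistically but remains wet in Martini3, as in the calcium-free Aplysia BK channel with intersubunit elastic bonds. There, a difference between membranes practically vanishes when water is excluded, so wet and dry pores need separate comparisons. Your barrel stays water-filled, which leaves no dewetted state to represent.

1. Coarse-grain the trimer once, and use the same topology and elastic network in both membranes.

2. Embed it in bilayers of similar area. Remove any lipids that the building procedure places inside the barrels, so that they are not mistaken for spontaneous entry.

3. Add water, neutralise each system and match the salt concentrations. Confirm that all three lumens have been filled.

4. Minimise, then equilibrate with the backbone restrained at 1000 kJ/mol/nm² until the membrane area settles. Use identical production restraints, temperature and pressure settings for both compositions.

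5. Run independently built replicas, aiming for tens of microseconds per membrane.

6. Align each monomer and define a cylinder that fits its lumen. Keep it narrow enough to omit lipids touching the outside of the barrel, and use the same dimensions throughout.

7. In each frame, count water beads, headgroup beads, tail beads and distinct lipids within the cylinder. Multiplying bead counts by about four gives an estimate of water molecules or lipid heavy atoms.

8. Discard the equilibration period and average the three monomers within each replica. Calculate error bars across replicas, because neighbouring frames and monomers sharing a box are not independent samples.

Low lipid counts would be no reason to force the water out, since that would create a state irrelevant to your filter. Go ahead with the two normally hydrated systems, and report their difference, with its uncertainty, as the effect of composition.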